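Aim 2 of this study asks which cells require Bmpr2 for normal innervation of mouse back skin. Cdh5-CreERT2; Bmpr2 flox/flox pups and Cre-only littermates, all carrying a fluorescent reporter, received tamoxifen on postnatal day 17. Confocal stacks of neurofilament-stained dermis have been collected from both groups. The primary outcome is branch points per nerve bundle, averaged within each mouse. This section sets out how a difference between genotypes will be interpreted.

Cdh5-CreERT2 recombines skin perineurial cells as well as endothelium, because both express VE-cadherin. Since receptor loss in perineurium can alter branching, any difference will be attributed to Cdh5-expressing cells without favoring either type. To narrow this, we will delete Bmpr2 using Krt19-CreERT, which targets perineurium but not skin vessels, and compare reporter-positive nerves between mutants and controls matched for hair cycle. A reproduced phenotype with normal follicles will support perineurial involvement. A null result will remain inconclusive because deletion is sparse. Endothelial attribution will require a driver shown to spare perineurium.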